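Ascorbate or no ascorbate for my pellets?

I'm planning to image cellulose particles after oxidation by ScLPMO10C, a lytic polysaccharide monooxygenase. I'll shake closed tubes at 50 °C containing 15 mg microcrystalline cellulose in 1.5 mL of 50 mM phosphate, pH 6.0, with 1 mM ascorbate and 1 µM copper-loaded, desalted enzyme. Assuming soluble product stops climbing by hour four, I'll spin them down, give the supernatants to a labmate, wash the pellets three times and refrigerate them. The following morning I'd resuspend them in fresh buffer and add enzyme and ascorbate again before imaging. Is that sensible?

Best answer: Yes, your pellets need both.

The time to leave ascorbate out is when you are topping up this ScLPMO10C reaction at its first stall, in the liquid it started in. There, working enzyme is exhausted but the liquid can still supply reducing power. A further dose of enzyme gets production going, ascorbate by itself does not, and the two together give less than enzyme alone.

Your original liquid will be in your labmate's rack, and three washes will take away what clings to the particles. Whatever made the first dose of enzyme stop, the next dose will arrive in a tube with no reductant carried over. It needs one to activate its copper, so treat the morning's work as an ordinary new reaction.

1. Spin down the washed cellulose and draw off the last of the wash, taking care to leave the fine particles behind.
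2. Resuspend each pellet in fresh 50 mM phosphate at pH 6.0, leaving room for the additions within a final 1.5 mL. Break up any clumps. This keeps the cellulose near 10 g/L.
3. Warm the suspension to 50 °C. Meanwhile, make a fresh 100 mM ascorbate stock, since its solutions oxidize on standing.
4. Add copper-loaded, desalted ScLPMO10C to 1 µM. From a 50 µM stock, that is 30 µL per tube.
5. Start the reaction with 15 µL of the ascorbate stock, which gives 1 mM.
6. Close the tubes and shake them at 50 °C for your chosen treatment time. About 20 hours is convenient for an overnight run.
7. Spin again, remove the liquid and rinse the particles for mounting.

There is no need to add a trial run to your schedule. Put in both reagents as you intended and book the microscope.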